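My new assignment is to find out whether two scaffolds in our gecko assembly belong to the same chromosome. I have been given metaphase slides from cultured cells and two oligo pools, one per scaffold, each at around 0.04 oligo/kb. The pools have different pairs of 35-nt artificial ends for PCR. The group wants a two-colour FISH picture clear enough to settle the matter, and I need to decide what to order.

A painted scaffold is the summed light of many short probes bound along it. With so few probes, each must carry several dyes. PCR gives me two complementary strands, and both will bind chromosomal DNA with their artificial ends exposed. Each pool therefore offers four docking sequences for labelled secondaries.

The key decision is to fill all four. I would naturally avoid putting complementary oligos in one tube, but that caution costs half the sites. The maximum dye count per strand is 1 + 2 × filled flanks, giving one without secondaries, three with two, and five with four. Some pairing in solution should still leave four ahead.

These are my steps.

1. I will take each flank and remove the 2 nt touching the genomic segment to make space for the dye.
2. I will order those two 33-mers and their two reverse complements, with the pool's fluorophore at the 5′ and 3′ ends. The other pool gets its own four in the second colour.
3. I will premix each set as a 10 µM working solution.
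4. I will amplify each pool with 20-nt flank primers carrying the matching dye, then clean it on a column. I can skip exonuclease treatment, since the duplex should paint about as brightly.
5. I will add about 1 µL of each probe and each premix to formamide, SSC and dextran sulfate mix, for 18–20 µL altogether.
6. I will denature probes and secondaries together, put them on a denatured slide, incubate overnight at 37°C and wash as normal. There is no second round.

The method has only a small evidence base, in cucumber, so I must check it on gecko. I will photograph slides with zero, two and four secondaries at the same exposure, look for increasing intensity where oligos are scarcest, and adjust amounts if background climbs. Repetitive stretches with no oligos will remain unlit. Once both paints are dependable, I can see whether they share a chromosome.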